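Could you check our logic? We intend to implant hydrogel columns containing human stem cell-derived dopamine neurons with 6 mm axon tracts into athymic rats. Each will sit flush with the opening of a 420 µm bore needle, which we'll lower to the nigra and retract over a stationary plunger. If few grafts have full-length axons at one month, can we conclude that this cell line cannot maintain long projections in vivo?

Think about what leads the way as you lower the needle: an opening, with something soft in it and something rigid behind. Whatever an open tube is pushed into presses back on its contents and can follow them up the bore. Placing the contents right at the mouth just makes them take that force from the start.

Your column lies between brain and plunger, and 420 µm is wide enough to admit tissue. Axons may be concertinaed before release, leaving you to reject a good cell line for failing to maintain a length it never had in the animal. How often this occurs hasn't been quantified.

Shield the loaded needle with a sterile sheath of thin polyurethane that barely slips over it. Close the end with a bag sealer, cut the seal back to 0.5 mm, and put three axial slits through it. After rehearsing in gel, lower the assembly, immobilise the needle, and raise the sheath until the seal gives. Then withdraw both over the held plunger.

Even well-delivered grafts may lose full-length axons by a month, perhaps half of them, so you need a starting point. Take a few brains immediately, immunolabel and clear 2 mm slabs containing the whole track, and confirm that axons span the lumen.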